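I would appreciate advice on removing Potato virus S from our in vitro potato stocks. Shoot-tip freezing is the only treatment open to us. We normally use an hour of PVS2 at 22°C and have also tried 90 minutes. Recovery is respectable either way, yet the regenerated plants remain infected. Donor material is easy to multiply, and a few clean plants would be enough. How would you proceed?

Plan to sacrifice nearly all your tips. Respectable recovery probably means that infected cells are surviving, and clearance appears to require exposures so long that regrowth drops to around 3–5%.

Locate that point for each cultivar by freezing after 120, 135 and 150 minutes and counting proper shoots. Then process several hundred tips there. Avoid shortening the soak or omitting the nitrogen, as neither is likely to cure anything. This target is tentative, so verify each plant by RT-qPCR at three months and after another three in the greenhouse.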